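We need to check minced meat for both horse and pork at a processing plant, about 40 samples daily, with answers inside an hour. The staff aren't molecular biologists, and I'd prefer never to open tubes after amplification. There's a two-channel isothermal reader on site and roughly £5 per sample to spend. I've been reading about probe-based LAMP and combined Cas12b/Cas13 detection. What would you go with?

I'd choose duplex probe-based LAMP. It stays sealed and should fit your budget, while Cas12b/Cas13 adds cost and fragile RNA reagents.

1. Pool several portions of mince using disposable tools, heat a subsample in quick lysis buffer for 10 minutes, and dilute about tenfold.
2. Add 2 µL to pre-aliquoted mix with published mitochondrial primers, separate horse and pork probes, and dUTP/thermolabile UDG against carryover.
3. Run at about 65 °C for 30 minutes, including a blank and a weak positive, then discard unopened.

With both channels occupied, run a second tube targeting any meat DNA to catch failures. Validate your cutoff on 0.1% and 1% mixtures, and confirm positives by laboratory qPCR. If nobody can do the development, buy validated single-species kits, price permitting.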